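A plate of leaf cells left overnight in darkness can show a chloroplast membrane protein adrift in the organelle's fluid interior. The protein has been made and imported, but its final move probably depends on the proton gradient that light supplies.

An NADPH sensor with a long internal linker also falls short of its destination. It carries a mitochondrial address yet fails to accumulate in mitochondria, for unknown reasons, while a shorter version arrives. In neither case does successful synthesis ensure delivery.

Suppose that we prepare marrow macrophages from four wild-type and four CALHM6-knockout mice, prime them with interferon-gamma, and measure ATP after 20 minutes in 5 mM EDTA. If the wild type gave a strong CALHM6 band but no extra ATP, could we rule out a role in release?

Our band would likewise vouch for synthesis alone. The destination here is the plasma membrane, and delivery seems to depend on cell state, as in the leaf, so no redesign is called for. Ruling out a role would be a false negative. Unlike CALHM1, even abundant CALHM6 yields no detectable ATP on brief calcium withdrawal, probably because it has yet to be brought to the surface. Use this procedure instead.

1. Plate 150,000 resting cells per well of a 48-well plate in normal calcium-containing medium.
2. Add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 together. Give controls only ARL 67156, which limits ATP degradation.
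3. Incubate for three hours at 37°C without changing the medium.
4. Assay ATP and compare the stimulated increases between genotypes.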